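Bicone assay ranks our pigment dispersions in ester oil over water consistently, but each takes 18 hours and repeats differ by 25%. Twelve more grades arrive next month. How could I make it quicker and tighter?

I would read the modulus at a fixed early time and standardize how the interface is made. Check your existing curves to see whether the ranking at 2, 4 or 6 hours matches that at 18, and adopt the earliest time that separates the grades.

The scatter most likely comes from dispersion state and loading. Fix the sonication energy, temperature and resting time, and use one lot of oil at a consistent water content, since ester oils carry variable surface-active impurities. Position the bicone at the water surface using normal force, add the oil by syringe pump at a fixed rate, and time from first contact. Hold temperature within 0.2 °C and use one setting, around 0.1% strain and 1 rad/s, after confirming linearity and adequate torque.

If early readings don't predict the ranking, try doubling the pigment concentration or running 10 °C warmer. Either can change the film, so validate with your best, middle and worst grades in triplicate. Also check for settling, because sediment on the interface can masquerade as an adsorbed film. Dissolved water may destabilize charged pigments, so before presaturating the oil, stand dispersions in dry and water-saturated oil for the length of a run. If the wet ones settle faster, use dry oil and read before sediment forms.

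Run the twelve new grades as independently prepared duplicates in random order, with a reference grade every couple of days. At three hours each and two or three runs daily, that takes two to three working weeks. Let each day's last run continue overnight to check the early ranking at no cost in daytime capacity.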